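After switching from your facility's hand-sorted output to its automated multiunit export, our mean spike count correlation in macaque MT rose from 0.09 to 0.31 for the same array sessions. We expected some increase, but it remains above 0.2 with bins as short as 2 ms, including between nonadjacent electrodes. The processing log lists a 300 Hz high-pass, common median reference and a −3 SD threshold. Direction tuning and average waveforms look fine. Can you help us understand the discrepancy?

The likeliest explanation is shared noise crossing threshold on several electrodes at once. Pooling neurons raises correlations, but those should shrink towards zero in 2 ms bins. Tuning and average waveforms can look normal despite a minority of false events.

I'd consider these sources, in order:

- Shared background voltage can survive median referencing, which removes only the array-wide signal. If you have continuous voltage, ZCA-whiten across channels before thresholding, estimating the covariance with spikes excluded so it describes the background. Start at −6 SD of the whitened background.
- Muscle, reward or electrical transients also survive because their size differs across channels. A −3 SD threshold admits many that hand sorting rejects. If you can't whiten, re-export at −4 to −4.5 SD. Either way, mask the artifacts.
- The reference can inject noise into quiet channels. Exclude bad channels and try a separate median for each bank.
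- Crosstalk can duplicate spikes. If affected pairs are neighbours on the connector, inspect it and drop the duplicates.

The quickest test is to plot cross-correlograms at 0.1 ms resolution and inspect the coincident events before and after referencing. Widespread coincidences within ±0.5 ms above chance (the other channel's rate times 1 ms) suggest shared background. Array-wide transients indicate artifacts, events appearing only after referencing implicate the reference, and scaled copies of one spike suggest crosstalk. Neural synchrony usually gives peaks several milliseconds wide.

For masking, start with 2 ms either side of moments when over 20% of channels cross within 0.3 ms, checking against trial-shuffled data that these rarely occur by chance.

Whitening's benefit may vary, so check that excess coincidences vanish and waveforms survive. Compare at matched rates, since losing spikes also lowers correlations. The 2 ms correlation should collapse, although the full-window value may reasonably stay above 0.09. Until it does collapse, use the hand-sorted output for correlations.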